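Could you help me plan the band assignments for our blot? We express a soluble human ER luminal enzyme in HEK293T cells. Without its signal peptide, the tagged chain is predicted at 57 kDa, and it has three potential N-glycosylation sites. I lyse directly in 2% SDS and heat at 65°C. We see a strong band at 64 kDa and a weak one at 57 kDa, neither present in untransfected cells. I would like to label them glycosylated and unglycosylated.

Your reading is reasonable, and a standard glycosidase digest will test it. Heated SDS lysates can mislead when a protein has many transmembrane helices, because its monomer may run low while an aggregate passes for a glycoform. Your enzyme is soluble and has no such helices, so keep your lysis method and proceed as usual.

1. Prepare fresh lysates from transfected and untransfected cells with protease inhibitors. Shear the DNA, clear by centrifugation, and measure protein with a detergent-compatible assay.
2. Take three aliquots of transfected lysate, each containing about 20 µg of protein. Adjust them to 0.5% SDS and 40 mM DTT, heat at 95 to 100°C for ten minutes, and cool.
3. To the first, add PNGase F reaction buffer and NP-40 to 1%, followed by PNGase F. The NP-40 prevents SDS from inhibiting the enzyme.
4. Give the second Endo H in its supplied buffer. Give the third buffer without enzyme as a mock digest. Follow the supplier's enzyme amounts and reaction volumes.
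5. Incubate all three at 37°C for one hour.
6. Add reducing sample buffer, heat normally, and run them on a 10% gel with markers, untreated lysate and the untransfected control. Transfer and probe as before.

If PNGase F moves the 64 kDa band down to 57 kDa while the mock stays unchanged, label the upper band N-glycosylated. Each glycan typically adds about 2 to 3 kDa, so the gap fits your three sites, although it does not prove that all are occupied. An ER resident should usually be Endo H sensitive too. Resistance would suggest that its glycans have been processed in the Golgi.

If the original lower band stays put and comigrates with the digested protein, label it as lacking N-glycans. Should the digested protein settle above it, check for incomplete digestion, then test for cleavage with antibodies against both ends.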